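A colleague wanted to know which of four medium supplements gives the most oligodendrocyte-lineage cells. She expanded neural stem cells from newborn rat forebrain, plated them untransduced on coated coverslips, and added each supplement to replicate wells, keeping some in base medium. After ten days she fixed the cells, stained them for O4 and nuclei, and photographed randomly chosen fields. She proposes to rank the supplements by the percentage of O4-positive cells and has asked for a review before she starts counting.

Most people would begin by dividing O4-positive cells by intact nuclei, and here that is the right calculation.

The count becomes misleading when Sox10 is forced on in adipose stromal cells. Sox10 alone makes those cells proliferate and display O4 without converting fully, so incomplete cocktails score too well. Such a screen needs myelin-associated glycoprotein (MAG) together with a small soma and branched processes, read no earlier than three to four weeks.

Her cultures are neural stem cells with no transgene. They acquire O4 as they move along a lineage that is naturally open to them, and ten days is a reasonable interval for this. Requiring MAG would discard genuine immature cells that she wants to count.

She should set the staining threshold with an isotype control, code the images, and calculate 100 × O4-positive cells / intact nuclei for each well. She should then compare each supplement with base medium across independent preparations. Reporting total nuclei will show whether a higher percentage merely reflects the loss of other cells. Her plan can proceed.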